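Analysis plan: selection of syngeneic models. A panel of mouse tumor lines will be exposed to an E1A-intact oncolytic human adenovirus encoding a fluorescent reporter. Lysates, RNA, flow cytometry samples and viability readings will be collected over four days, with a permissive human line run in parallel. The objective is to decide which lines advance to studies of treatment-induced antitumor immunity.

Eligibility will rest on newly expressed E1A. Selection by fluorescence or killing would discard lines in which infection stalls early but still provokes an immune response.

Cultures receiving 0, 10, 100 and 1,000 PFU per cell will be immunoblotted at 24 and 48 hours against an immediately washed sample. Equivocal bands will be resolved by RT-qPCR with a no-reverse-transcriptase control. Exclusion requires undetectable E1A at the highest dose and a positive human control. Reporter, hexon and viability results will only define what each retained line can model.

Surface MHC I and CD80 will be measured at about 100 PFU per cell on live cells, without a reporter gate. For each of three independent experiments, fold change will equal (treated median fluorescence − background) / (mock median fluorescence − background).

Because this rationale rests on a single line and backbone, E1A will not be taken as proof of efficacy. Immunocompetent mice will receive vehicle, live virus, UV-inactivated virus or unarmed vector, and CD8 depletion will test immune dependence.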